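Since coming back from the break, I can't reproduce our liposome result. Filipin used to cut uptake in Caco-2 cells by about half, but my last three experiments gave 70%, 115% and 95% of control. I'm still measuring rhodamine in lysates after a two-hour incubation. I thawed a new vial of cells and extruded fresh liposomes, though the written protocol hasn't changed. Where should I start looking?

I'd start with the filipin, especially if the stock sat through the break. It degrades with light, air and repeated thawing, and a weakened stock would fit an effect that has mostly vanished. Dissolve fresh powder in DMSO, keep single-use aliquots dark at -80°C, and dilute just before use. Apply it in serum-free medium, since serum cholesterol competes for it, and keep it present during uptake.

The cells are my next suspect. Caco-2 uptake changes with passage, confluence and differentiation, and a recent thaw may grow differently from the same seeding density. Give them two or three passages to recover, then match the confluence and days in culture of your successful runs. Test for mycoplasma if you haven't yet.

Third come the liposomes, because a shift in size can change the entry route. Compare size, polydispersity and zeta potential with your old records. If they differ, remake them with fresh lipids and a new membrane. If the rhodamine is encapsulated, remove free dye on a size exclusion column.

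To separate these quickly, run one plate with vehicle, old filipin and fresh filipin in triplicate, adding established Caco-2 cells from a colleague if possible. If fresh filipin restores inhibition, you're done. If it works only in the borrowed cells, thaw another vial from the earlier bank. If it fails in both, concentrate on the liposomes.

Include matching 4°C wells, because lysates also count liposomes stuck to the cell surface, which can mask inhibition and could explain some of your scatter. If that signal approaches the 37°C value, wash more thoroughly with cold buffer. Normalize to protein too, since filipin can cause cell loss, and look at your raw control readings. A large shift since the break points toward the cells or liposomes.

If it remains unclear, try 5 mM methyl-beta-cyclodextrin for 30 minutes as an independent test of cholesterol dependence, washing it out first so it doesn't disrupt the liposomes.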